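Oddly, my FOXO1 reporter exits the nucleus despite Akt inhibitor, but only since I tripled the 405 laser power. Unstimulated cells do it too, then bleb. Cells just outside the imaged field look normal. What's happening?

This is almost certainly 405 nm phototoxicity, given the blebbing and healthy neighbors. Damaged cells lose normal nuclear transport, so the reporter can escape regardless of Akt.

1. Return to the original power or lower, and recover signal with binning or a wider pinhole. Longer exposures just add the dose back.
2. If you're exciting Hoechst, which sensitizes cells to light, reduce it to about 50 ng/mL or switch to a far-red nuclear stain.
3. If you need 405, take fewer frames and z-planes.

Test the new settings on fresh, inhibitor-treated cells for a full movie. They should stay nuclear and match a field imaged only at the end. Exclude the high-power runs, including frames before the blebbing, since damage starts earlier.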